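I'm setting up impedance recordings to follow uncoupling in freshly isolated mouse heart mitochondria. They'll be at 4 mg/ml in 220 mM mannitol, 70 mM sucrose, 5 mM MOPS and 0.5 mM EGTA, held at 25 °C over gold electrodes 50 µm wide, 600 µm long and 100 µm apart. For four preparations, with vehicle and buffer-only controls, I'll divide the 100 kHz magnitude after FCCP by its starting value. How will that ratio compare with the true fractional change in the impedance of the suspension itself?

The measured ratio should follow the suspension's own impedance, so that 0.95 means a fall of about 5%.

What could undo this is the double layer on the gold, which adds a series impedance and would pull the ratio towards one if it dominated. Each electrode has an area of 3 × 10⁻⁴ cm². At a typical 10–20 µF/cm², that gives 3–6 nF, or roughly 0.5–1 kΩ for a pair at 100 kHz. Your medium is mostly sugar, with only a few millimolar ions, so its conductivity is roughly 0.03–0.05 S/m. Across this geometry, the suspension should present around 50–90 kΩ. The interface is therefore only about 1–2% as large, and because it is mostly capacitive while the suspension is mostly resistive, it affects the magnitude even less.

The straightforward reading holds. Your ratio minus one will closely match the true fractional change in the suspension's impedance magnitude, and comparison with the vehicle control gives the part due to FCCP.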